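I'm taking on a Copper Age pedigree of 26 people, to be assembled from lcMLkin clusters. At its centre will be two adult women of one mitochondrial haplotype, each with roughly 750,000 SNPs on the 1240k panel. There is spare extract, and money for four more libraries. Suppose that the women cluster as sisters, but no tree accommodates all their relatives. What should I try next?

I'd be treating one link as certain although it comes from collapsing an entire genome into a number. When a link like that is wrong, the strain appears in its neighbours, and effort goes into remeasuring things that were right all along.

Here the link is "sisters", and the number is k0, the fraction with no shared inheritance. lcMLkin can return a sibling-sized value for parent and child even above 500,000 SNPs, for no established reason. If these are mother and daughter, I'd be squeezing two generations into one. More libraries would not be sure to cure that.

I'll use the existing reads to see where the women share DNA. After separate GLIMPSE imputation, ancIBD segments over 12 cM should cover nearly all the autosomes for mother and daughter, or about three quarters, more broken up, for sisters. Mismatch profiles give me a second view without imputation: flat at 0.75 of the unrelated rate, or stepping among 0.5, 0.75 and 1. I'll start at 1 Mb and smooth until those levels would be distinguishable. If both say parent and child, I'll overrule k0 and look for the daughter as the one also related to the father's family. In fact, a wrong tree could fit without complaint, so I'll run both checks on every first-degree pair before assembling anything.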